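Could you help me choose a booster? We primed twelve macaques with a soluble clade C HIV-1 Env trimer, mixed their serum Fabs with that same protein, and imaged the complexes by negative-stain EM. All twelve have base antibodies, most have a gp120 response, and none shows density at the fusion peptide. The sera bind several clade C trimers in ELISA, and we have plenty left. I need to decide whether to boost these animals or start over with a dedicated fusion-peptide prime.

Before starting over, map all twelve animals on a second trimer. Your decision assumes that fusion-peptide antibodies were never primed, but the immunogen alone can miss them, even in every animal. A related trimer may expose them by losing dominant strain-specific binders, although that explanation is untested and the evidence is limited.

Choose a stable, native-like clade C trimer that the macaques never received, that binds their sera, and that conserves the fusion peptide. Incubate 0.5–1 mg of each animal's Fab overnight with 15 µg of each trimer in separate tubes. Purify by size exclusion and collect similar particle counts. Record epitopes and disassembly, then credit each animal with every epitope seen on either probe.

Base the decision on that combined list. If fusion-peptide antibodies appear, there is an existing response to try boosting. If they do not, check by competition or epitope-mutant binding before paying for a new prime, and describe the site as "not detected with these probes."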